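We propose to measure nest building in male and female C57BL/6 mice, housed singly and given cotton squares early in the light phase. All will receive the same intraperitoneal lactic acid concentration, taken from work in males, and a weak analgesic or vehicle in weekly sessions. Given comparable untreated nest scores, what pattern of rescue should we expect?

Review: The prediction hinges on one stimulus being equally severe for two groups. Similar untreated performance cannot establish that, and a weak treatment tends to look better wherever the challenge is milder. Whichever sex is less sensitive could therefore seem to be the only one that benefits.

In Fischer 344 rats, females can need just 1.8% acid, against 5.4% in males, for similar depression of maximal self-stimulation rate. Sparse evidence suggests that one 5.4% injection can nearly stop their responding, with recovery incomplete after two weeks. The reason is unknown and laboratories differ, so neither direction nor ratio can be assumed for mice.

Check first with ascending concentrations in a few mice of each sex. Pick concentrations that reduce nesting partly and similarly, and confirm that each mouse regains its original score before retesting.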